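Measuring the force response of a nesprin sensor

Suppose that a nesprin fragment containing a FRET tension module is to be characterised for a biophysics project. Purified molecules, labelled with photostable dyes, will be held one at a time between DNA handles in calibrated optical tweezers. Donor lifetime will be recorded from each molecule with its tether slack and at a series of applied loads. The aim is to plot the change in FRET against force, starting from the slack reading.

A tension measurement is normally expressed relative to an unloaded reference. Difficulty arises when a different construct stands in for that state inside tissue. In mouse limb bud, nesprin-2G and NEMP1 sensors show more FRET than their truncated controls, although both still respond to relaxation. The cause is unsettled: the controls may be held partly stretched, or the sensors may gain FRET through clustering or fluorophore orientation.

In the tweezers, each isolated molecule is its own reference, and the instrument sets the load. There is no second construct to be trapped in an extended state or to hold its fluorophores differently, and there are no neighbours with which to cluster. Any reorientation caused by pulling is part of the response being measured. The slack reading is therefore the proper baseline, and the standard procedure applies.

1. Capture a molecule and bring the beads close enough to slacken the tether. Record its donor decay.

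2. Increase the force in steps, recording the decay and the measured force at each plateau.

3. Fit each decay, allowing for the instrument response, to obtain the lifetime τ(F) at force F.

4. Convert lifetime to efficiency with E(F) = 1 − τ(F)/τD, where τD is the donor lifetime without an active acceptor.

5. Calculate ΔE(F) = E(F) − E(0), taking E(0) from the same molecule's slack reading. Extension separates the dyes, so ΔE becomes more negative as force rises through the module's working range.

6. Repeat with further molecules and average the values at each force.

Plot mean ΔE against the applied force in piconewtons, with the slack state at the origin.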